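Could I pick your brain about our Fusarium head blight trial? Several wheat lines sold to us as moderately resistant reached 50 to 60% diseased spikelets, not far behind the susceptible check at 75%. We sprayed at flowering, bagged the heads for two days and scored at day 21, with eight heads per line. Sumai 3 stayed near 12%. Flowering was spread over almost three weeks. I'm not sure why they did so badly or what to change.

My best bet is that the test was severe enough to swamp moderate resistance. Sumai 3 shows that it worked, but its resistance is exceptional, and commercial ratings usually reflect milder field conditions.

- Disease pressure is the first thing to adjust. Try 25,000 to 50,000 conidia per mL, or half your rate if you are already there, and compare 24 with 48 hours of bagging. Score on days 10, 14 and 21, since lines converge as heads die.
- Flowering date may have distorted the ranking, because warmer spells speed disease. Inoculate each head at its own mid-anthesis, and stagger sowings of the checks so that every date has some.
- Some lines may resist initial infection but not spread, an advantage that spraying and bagging can overwhelm. Test spread by putting about 1,000 conidia into one central floret.

Start by plotting your existing scores against inoculation date and temperature. If the poor lines cluster in a warm spell, timing is probably involved.

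Next time, use 20 to 30 heads per line across three replicates, since eight gives a noisy mean, and add a proven moderately resistant check. Shade the bags to prevent overheating. If the lines still trail that check, compare damaged kernels and DON in a misted field nursery before dropping them.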